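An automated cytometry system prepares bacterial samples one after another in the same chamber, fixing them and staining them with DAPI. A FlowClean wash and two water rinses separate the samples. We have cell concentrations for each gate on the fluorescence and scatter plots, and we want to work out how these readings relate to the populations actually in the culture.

Some cells stay behind, so approximately, measured concentration = true concentration + c × previous concentration. For a water blank the true term vanishes, giving c = blank / previous.

This assumes cells stay in their gates. Neat or 10% FlowClean can break that assumption by altering fingerprints, while neat leaves c near its water-only value. Therefore wash the full path with 1% in ultrapure water, keeping both rinses. Expect c around 0.01–0.04, far above 0.001. Few species have been checked, so measure c and compare patterns with manually stained controls.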